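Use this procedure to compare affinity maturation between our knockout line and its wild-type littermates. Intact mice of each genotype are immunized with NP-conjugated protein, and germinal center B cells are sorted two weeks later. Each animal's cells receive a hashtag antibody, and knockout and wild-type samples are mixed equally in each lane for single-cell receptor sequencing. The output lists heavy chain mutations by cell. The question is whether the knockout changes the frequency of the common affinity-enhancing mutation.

1. Assign every cell to its mouse and compare the genotypes directly, using the littermates as the baseline. That baseline becomes doubtful when both genotypes respond inside one host, as in a mixed chimera, where rivalry for T cell help can alter selection of the wild-type cells too. Our cells were selected in different animals and combined only for sequencing, so no wild-type:wild-type mixing controls are needed.

2. Discard cells with ambiguous or multiple hashtags, because misassigned cells blur any difference between genotypes.

3. For each mouse, divide the number of cells carrying the mutation by the number using the relevant heavy chain V gene with that position readable. This keeps differences in gene usage and coverage out of the estimate.

4. Estimate the knockout-minus-littermate difference and its confidence interval, with experiment as a block. Count mice as replicates, because cells from one animal are often clonal relatives.

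5. Report the result as an effect of the deletion in the whole animal, since every cell type in these mice lacks the gene.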